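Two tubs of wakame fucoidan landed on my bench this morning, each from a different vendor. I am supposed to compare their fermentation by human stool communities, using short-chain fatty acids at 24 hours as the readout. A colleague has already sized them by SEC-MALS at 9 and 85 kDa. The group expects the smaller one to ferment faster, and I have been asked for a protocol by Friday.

Suppose the smaller one does produce more acid. I would want to credit chain length, but mannitol or glucose could do the same. That is a prediction, which I can check with controls containing each. The sizing doesn't reassure me, because a product can read as a polymer while containing no detectable fucoidan.

So my protocol begins with establishing fucose and sulfate in both tubs, before any cleanup.

For sugars, I'll give 10 mg of each two hours at 120 °C in 2 M trifluoroacetic acid. After drying, redissolving and filtering, I'll quantify fucose, glucose, mannitol and uronic acids against standards, using anion-exchange chromatography with pulsed amperometric detection. Fucose should account for a major part of each gram. Unhydrolyzed samples will expose free sugars the bacteria could eat.

For sulfate, I want an infrared band at 1210–1260 cm⁻¹, since ordinary carbohydrate bands settle nothing. Combustion should back it up, with 2.25 × (%S/%C) estimating sulfates per six-carbon sugar if all sulfur is bound sulfate.

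A tub missing fucose or sulfate gets replaced, and one that is mostly glucose gets described as a mixture. Only then will I interpret size.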